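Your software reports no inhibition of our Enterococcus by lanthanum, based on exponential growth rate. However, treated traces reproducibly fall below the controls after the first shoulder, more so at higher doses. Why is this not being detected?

The growth rate fit covers only the initial exponential rise, so it misses anything after the shoulder. Your reproducible, dose-dependent drop suggests real inhibition of a later phase.

- Export the traces and plot heat flow P against cumulative heat H to remove delays. Fit each phase to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is heat at nutrient exhaustion. Compare maximal rate (r0) and apparent nutrient affinity (lower as Hf rises) with the control, since changes can cancel. State which phase and quantity any IC50 describes.
- The model may not suit lanthanum, so check residuals. If it fits poorly, integrate heat from the shoulder to a fixed time and plot percentage of control against dose, stating the window.
- Compare final total heat, since similar totals suggest slower metabolism and lower totals suggest less growth. Confirm with plate counts.

Lanthanum precipitates phosphate, so cells may run short of it, or acid from fermentation may release more dissolved lanthanum. Next time, include cell-free lanthanum blanks, measure final pH, and try a MOPS-buffered medium with glycerophosphate to reduce precipitation.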